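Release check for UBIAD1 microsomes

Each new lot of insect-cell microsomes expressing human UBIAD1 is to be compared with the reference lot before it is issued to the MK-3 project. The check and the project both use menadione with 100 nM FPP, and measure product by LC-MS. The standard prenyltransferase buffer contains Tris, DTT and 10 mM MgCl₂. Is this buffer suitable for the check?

MK-3 arises when UBIAD1 transfers a farnesyl group to menadione.

1. Confirm the donor. Added magnesium suppresses GGPP's reaction in these microsomes, distorting donor comparisons, but it stimulates FPP's up to 30 mM.
2. When establishing a reference lot, check 0–30 mM MgCl₂ and pH 7.0 against 8.5 once, because UBIAD1 results differ among labs.
3. Give both lots identical buffer and log its magnesium, so that their signals are comparable.
4. Run the check with the standard supplement, since leaving it out would cost MK-3 signal.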